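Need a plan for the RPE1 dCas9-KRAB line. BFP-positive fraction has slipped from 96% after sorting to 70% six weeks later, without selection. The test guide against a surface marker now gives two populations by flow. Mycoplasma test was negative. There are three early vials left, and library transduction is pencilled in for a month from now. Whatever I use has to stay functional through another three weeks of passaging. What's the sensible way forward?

Thaw one early vial now. The drifting BFP and split knockdown most likely reflect dCas9-KRAB silencing or overgrowth by non-expressing cells, and either will continue during the screen.

In week one, expand, check BFP and freeze replacements. In week two, sort the brightest third or so, collecting a few hundred thousand cells or more, and bank about ten vials once expanded. Maintain selection if the construct allows it, but run a kill curve for your library drug too, since hTERT-RPE1 is often already puromycin and hygromycin resistant.

Put the surface marker guide into an aliquot soon after sorting and read it at five to seven days, gating on guide-positive cells so untransduced ones don't mimic silencing. I'd proceed with about 95% BFP and strong knockdown in at least 90%. Keep that culture going for three weeks under screen conditions, even if this delays transduction by a week or so. Start the library in low-passage banked cells and check BFP at each split, unless the library also carries BFP, in which case follow the parallel test culture.

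If the fresh cells drift too, rebuild with a UCOE-containing vector or test several clones for stable knockdown, allowing another four to eight weeks. Re-sorting the current culture is a backup, but expect it to slip again.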